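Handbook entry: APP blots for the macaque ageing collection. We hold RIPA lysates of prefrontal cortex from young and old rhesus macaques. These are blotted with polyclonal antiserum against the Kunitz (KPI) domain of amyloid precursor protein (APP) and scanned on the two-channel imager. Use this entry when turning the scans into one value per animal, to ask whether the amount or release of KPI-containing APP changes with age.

1. Check the bands with macaque-reactive antibodies to the secreted fragments sAPPα and sAPPβ. Limited human cortex evidence shows an extra KPI band near 100 kDa that neither recognises, and monkeys may differ.
2. Box only the KPI band aligned with the upper sAPP signals. Log any unmatched lower band separately, because it could be immature APP or the related APLP2 and would inflate a sum.
3. Name the result "APP-KPI immunoreactivity", because full-length APP in RIPA lysates can migrate there too.
4. Assess release with the cleavage-specific antibodies, since anti-KPI cannot establish it.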